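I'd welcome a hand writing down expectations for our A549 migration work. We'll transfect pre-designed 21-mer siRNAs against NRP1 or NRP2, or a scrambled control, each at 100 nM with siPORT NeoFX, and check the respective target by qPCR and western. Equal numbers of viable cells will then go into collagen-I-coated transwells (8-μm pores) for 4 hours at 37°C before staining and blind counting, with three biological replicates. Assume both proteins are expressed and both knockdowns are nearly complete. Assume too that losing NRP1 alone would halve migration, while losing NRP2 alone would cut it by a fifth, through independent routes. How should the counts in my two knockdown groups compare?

Your three groups share the transfection reagent, siRNA concentration, collagen and handling, so those effects should largely cancel. Loading equal viable numbers removes earlier differences in growth or survival, and four hours allows too little division to distort the counts much.

What the scrambled control cannot cancel is anything specific to sequence. In particular, one siRNA might silence the other neuropilin, which checking only its own target would miss. However, the two proteins share only about 45% of their amino acids, and pre-designed siRNAs are normally screened against close transcript matches. To erase your expected difference, the NRP2 siRNA would have to remove roughly three quarters of NRP1 function as well, assuming a proportional response. That is unlikely without extensive complementarity, and you can easily confirm it by probing your existing lysates for both proteins.

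Seed-mediated silencing of unrelated genes also fails to cancel, and 100 nM makes it more plausible. Still, closing the gap would take an extra migration loss of nearly 40% in the NRP2 group alone. An individual siRNA can do that, but nothing here makes it the expected outcome or favours that direction.

I would write down about 50% of scrambled-control counts for NRP1 knockdown and about 80% for NRP2 knockdown. For every 200 control cells counted, expect roughly 100 and 160, respectively. Your NRP1 group should therefore show about five eighths as many migrated cells as your NRP2 group, with any residual protein moving each slightly towards the control.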